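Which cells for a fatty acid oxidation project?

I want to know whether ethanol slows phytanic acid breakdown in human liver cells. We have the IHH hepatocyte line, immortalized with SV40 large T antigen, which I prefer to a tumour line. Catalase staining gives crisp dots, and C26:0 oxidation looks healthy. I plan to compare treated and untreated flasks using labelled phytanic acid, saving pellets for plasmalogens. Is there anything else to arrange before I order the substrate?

Best answer: Change cells first. IHH lacks PEX7, the receptor for peroxisomal targeting signal 2 (PTS2). PTS2 enzymes stay cytosolic, so phytanic acid α-oxidation and plasmalogens are markedly deficient before you add any ethanol. Your checks miss this because catalase enters by the PTS1 route and β-oxidation is preserved.

Stain thiolase alongside catalase. Diffuse thiolase with dotted catalase reveals the defect. Run the oxidation experiment in HepG2 or control skin fibroblasts. For plasmalogens, choose the fibroblasts. HepG2 can have very low levels, so measure your stock against fibroblasts before trusting it.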